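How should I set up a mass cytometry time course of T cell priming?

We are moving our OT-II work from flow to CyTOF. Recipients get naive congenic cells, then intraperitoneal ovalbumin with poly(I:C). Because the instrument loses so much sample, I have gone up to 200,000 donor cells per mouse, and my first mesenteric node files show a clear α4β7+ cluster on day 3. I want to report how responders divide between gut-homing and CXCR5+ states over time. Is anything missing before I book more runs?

Best answer: You need a 5,000-cell control. Transferring 50,000 to 200,000 OT-II cells raises the α4β7+ fraction in mesenteric nodes on day 3, and the excess disappears by day 5. You might expect crowded precursors to compete for dendritic cells, divide less and express less integrin, but that predicts the wrong direction. The bias arises in the mouse, so CyTOF inherits it.

1. Give separate groups 5,000, 50,000 and 200,000 cells, and immunize them identically. Harvest on both days 3 and 5, since day 5 alone would falsely reassure you.

2. Make the early comparison in the nodes, because low-dose blood holds too few donor cells to phenotype. If CyTOF losses are prohibitive, run the whole titration by flow.

3. For each marker and day, calculate the high-dose percentage minus the low-dose percentage, with a confidence interval. Expect a positive α4β7 difference that shrinks toward zero. The decline over time within your 200,000-cell group does not measure this bias. Expect no detectable dose effect on CXCR5+ or CXCR5+α4β7+ frequency.

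4. Before blaming exit from the node, weigh terminal blood and calculate, for each subset, relative egress = donor cells per gram of blood / donor cells in the nodes. Expect similar ratios across doses, which argues against altered exit, although survival and tissue entry also affect this proxy.

5. Adopt the smallest dose that supplies enough events. By day 5, 200,000 cells may yield little more than 50,000. If you need a large transfer for early samples, keep the low-dose node control and describe that cluster's size as dose-dependent.

The mechanism is unknown, and the evidence covers only this receptor and regimen. Titrate again if you change the receptor, antigen dose, adjuvant or route.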